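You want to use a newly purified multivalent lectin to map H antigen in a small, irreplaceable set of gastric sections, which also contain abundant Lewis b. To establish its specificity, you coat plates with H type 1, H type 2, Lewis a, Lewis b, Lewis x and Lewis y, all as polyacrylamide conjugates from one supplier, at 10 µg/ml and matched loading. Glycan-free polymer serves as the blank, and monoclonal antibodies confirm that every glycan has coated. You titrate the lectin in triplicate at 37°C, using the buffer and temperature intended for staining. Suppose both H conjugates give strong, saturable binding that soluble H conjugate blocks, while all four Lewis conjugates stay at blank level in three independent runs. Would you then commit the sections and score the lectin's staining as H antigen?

Lewis b is the obvious danger, because it contains the whole H type 1 structure and the sections are full of it. An empty well would look just like a glycan the lectin ignores, but the antibodies show that every conjugate coated. Weak binding can appear or vanish with buffer and temperature, but I have used the staining conditions. Matched, multivalent conjugates and three titrations make the Lewis negatives convincing, although tightly clustered mucin glycans could still support binding that the polymer does not.

What is the lectin holding on to in the positive wells? The blank excludes the polymer, and saturation and competition point to a real binding site. However, each H conjugate offers both an α1,2-linked fucose and the galactose and N-acetylglucosamine backbone beneath it. Soluble H would block a site directed at either.

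The Lewis conjugates cannot settle this, because all four carry a fucose on the N-acetylglucosamine. A lectin that recognised the backbone, tolerated fucose on the galactose and was obstructed by fucose on the neighbouring sugar would bind both H conjugates and none of the others. That is exactly my result, and nothing in the panel shows that the defining fucose of H is needed at all.

Gastric tissue can carry unfucosylated precursor chains, so such a lectin would stain places that have no H. The staining would look clean and would disappear with soluble H, and I would confidently draw the wrong map. Blood group A and B structures, which are built on H, are also untested and could mislead me in donors who express them.

The lectin may well be H-specific, but I would not commit the sections yet. I would first repeat the plate with both unfucosylated precursors and with A and B, then stain expendable mucin-producing material shown by antibodies to be rich in Lewis b and poor in H, alongside an H-positive sample. If only the H samples bind, I would score the sections with reasonable confidence.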